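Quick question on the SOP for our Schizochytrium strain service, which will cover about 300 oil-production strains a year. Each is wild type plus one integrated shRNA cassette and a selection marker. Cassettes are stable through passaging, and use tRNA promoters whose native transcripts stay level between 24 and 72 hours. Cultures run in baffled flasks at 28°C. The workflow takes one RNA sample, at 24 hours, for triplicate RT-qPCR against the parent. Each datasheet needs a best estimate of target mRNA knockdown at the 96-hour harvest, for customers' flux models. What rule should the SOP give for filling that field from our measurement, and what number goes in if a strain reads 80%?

The weak link is the 72 hours between the measurement and the harvest. Cassette loss is not a serious concern, given stable integration, and baffled flasks at a fixed temperature should keep strain and parent comparable. Triplicate RT-qPCR can establish knockdown at 24 hours. Carrying that value forward requires the hairpin to keep being transcribed, processed and loaded against a similarly expressed target.

The level tRNA transcripts do not establish even the first step. Mature tRNAs are long-lived, and once division slows, their abundance can stay flat while new synthesis falls sharply. Oil-producing cultures typically exhaust nitrogen and stop dividing before harvest, conditions that generally repress RNA polymerase III. The hairpin supply could therefore dwindle behind a perfectly steady tRNA signal. Those observations also end a full day before harvest.

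Guides already loaded into Argonaute may persist, especially without dilution by growth, so silencing need not collapse. But any that decay may go unreplaced, allowing target mRNA to recover. Meanwhile, the switch to lipid storage can change the target's transcription and turnover in both strain and parent. Weaker knockdown is the likelier direction, but its size will depend on the target, and nothing supplied supports a common conversion factor.

This matters to a flux model, since a drift from 80% to 60% knockdown doubles the remaining transcript. Copying the early value risks repeating that bias across 300 datasheets a year. Sampling at harvest requires the same number of extractions and reactions.

Move the single RNA sample to 96 hours and have the SOP report knockdown measured against the parent harvested alongside it. A strain reading 80% at 24 hours gets "not determined" until resampled. I think its harvest value is more likely than not below 80%, but fading is an unproven risk, and I am confident these data cannot justify a specific number.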